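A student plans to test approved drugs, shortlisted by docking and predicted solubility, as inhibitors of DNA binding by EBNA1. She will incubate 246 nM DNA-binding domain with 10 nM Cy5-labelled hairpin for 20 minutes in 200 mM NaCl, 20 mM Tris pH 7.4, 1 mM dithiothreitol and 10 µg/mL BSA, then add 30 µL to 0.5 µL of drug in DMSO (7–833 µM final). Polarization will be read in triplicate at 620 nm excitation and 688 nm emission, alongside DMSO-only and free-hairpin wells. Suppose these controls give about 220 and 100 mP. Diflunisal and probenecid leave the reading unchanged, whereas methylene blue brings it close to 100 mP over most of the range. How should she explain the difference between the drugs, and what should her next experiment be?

The first thing I would check is whose light the reader is measuring. Polarization reports on everything emitting in the detection window, and methylene blue absorbs strongly at 620 nm and fluoresces near 688 nm. Diflunisal and probenecid do neither. Methylene blue is roughly a few tens of times dimmer than Cy5 per molecule here, but even at 7 µM it outnumbers the probe 700 to one. Its emission could therefore exceed the probe's tenfold or more. As a small, rapidly tumbling dye with a short lifetime, it should have a modest polarization of its own, which could easily resemble your free hairpin. At higher concentrations it also absorbs much of the excitation and Cy5 emission, so the probe never regains control of the reading.

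Precipitation is a weaker explanation, since methylene blue is soluble over this range and scattered light usually raises polarization. Real displacement is possible, because this cationic dye intercalates into DNA, although 200 mM salt weakens that binding. However, you would expect much the same reading whether or not displacement occurred, and it would not demonstrate binding to EBNA1.

The likeliest explanation is therefore that methylene blue's own fluorescence swamps the assay. Diflunisal and probenecid show no inhibition under these conditions, while methylene blue's activity remains unknown, so don't fit an IC50. Next, run the same dilution series in buffer alone, with free hairpin and with the complex, and inspect the raw parallel and perpendicular intensities. I expect the dye-only wells to be much brighter than the DMSO controls and to reproduce the apparent hit, leaving too little probe signal for reliable subtraction. Then test displacement by gel shift, ideally with radiolabelled hairpin. If the complex does disappear, use an unrelated protein–DNA pair to distinguish EBNA1 inhibition from general intercalation.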